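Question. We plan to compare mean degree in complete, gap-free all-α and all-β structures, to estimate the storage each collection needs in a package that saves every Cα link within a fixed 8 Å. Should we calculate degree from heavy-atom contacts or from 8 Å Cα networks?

Model answer. Missing residues could cause undercounting, but these structures have none.

A broad contact threshold followed by averaging can blur unlike groups together. For these classes, degree and clustering overlap at 8 Å, probably because both folds gain triangles, and separate only in a narrow window around 5.5 Å. That would mislead someone judging whether the measures can classify proteins.

The overlap may well appear here, but it cannot spoil the estimate. The package stores the 8 Å links, so those are the quantity wanted, whether or not the classes resemble each other.

Use the 8 Å Cα networks. For each protein, the number of links is its mean degree times its residue count, divided by two. Sum over each collection, multiply by the storage per link, and add the package's overhead.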